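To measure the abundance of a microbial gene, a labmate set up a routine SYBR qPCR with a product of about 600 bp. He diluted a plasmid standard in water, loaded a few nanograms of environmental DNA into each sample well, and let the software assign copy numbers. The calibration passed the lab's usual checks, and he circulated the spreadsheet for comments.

His calibration assumes that plasmid and sample wells amplify equally well. For long products, wells with scant total DNA can fall behind, making samples read too high even when those checks pass. He should put 0.05 ng/µL of DNA lacking primer sites into the entire master mix and repeat the run. Since some mixes show no benefit, he should then compare individual curves. The slope of baseline-corrected log10 fluorescence over four to six exponential cycles gives percent efficiency as 100 × (10^slope − 1). Standards and samples should match.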